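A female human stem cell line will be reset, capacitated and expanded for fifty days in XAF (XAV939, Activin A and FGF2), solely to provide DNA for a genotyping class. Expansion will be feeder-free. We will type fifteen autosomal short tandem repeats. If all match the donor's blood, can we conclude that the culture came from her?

Stray feeder DNA would be the customary objection, but this expansion uses no feeders.

More striking is the long culture of a newly established state, which can fade even when part of the inducing treatment continues. Restored X inactivation erodes in XAF for unknown reasons, with XIST gone by about fifty days, on evidence from one line. Work needing an inactive X therefore calls for E8 and for scoring XIST with H3K27me3, since XACT can outlast inactivation.

To mislead you, however, erosion must affect what you measure. It changes chromatin and transcription on the X, and you are reading the lengths of autosomal DNA repeats. Fully eroded cells would give the same profile. Proceed in XAF, and accept a full match as confirming the donor.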